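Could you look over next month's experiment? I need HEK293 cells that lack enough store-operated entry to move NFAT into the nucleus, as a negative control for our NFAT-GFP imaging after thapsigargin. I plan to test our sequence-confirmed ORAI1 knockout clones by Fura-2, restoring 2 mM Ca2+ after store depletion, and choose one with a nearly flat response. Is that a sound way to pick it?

Yes, go ahead. A flat add-back can mislead when the conclusion concerns oscillations, which can survive ORAI pore mutants in HEK293 cells and must be judged against a zero-entry control. Your readout is NFAT translocation after ORAI1 knockout. That response and the sustained Ca2+ plateau both need ORAI1-mediated entry, so a nearly flat add-back correctly predicts their loss.

Run parental cells beside the clones, apply thapsigargin in Ca2+-free buffer, and restore Ca2+. Choose a clone with intact store release and minimal add-back, and use it for your NFAT imaging.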